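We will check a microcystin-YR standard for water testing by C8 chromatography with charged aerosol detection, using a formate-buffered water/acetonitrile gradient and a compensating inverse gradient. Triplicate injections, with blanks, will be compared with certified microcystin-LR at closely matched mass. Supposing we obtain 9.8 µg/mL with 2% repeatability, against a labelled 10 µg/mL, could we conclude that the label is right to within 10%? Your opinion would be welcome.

Let's start with what lets one compound calibrate another here. The detector dries droplets and measures the charge carried by the remaining particles. Roughly equal response per unit mass relies on both compounds being nonvolatile, forming similar particles and arriving in the same solvent at similar loads.

Does YR meet those conditions? Both compounds are cyclic heptapeptides, about 1,045 Da for YR and 995 Da for LR, differing only in tyrosine versus leucine. Neither evaporates. Each has one arginine and two carboxyl groups, so any formate retained in the particles should add nearly the same proportion of mass. Tyrosine changes the UV absorbance, but this detector doesn't depend on that. The inverse gradient evens out the solvent, and matching the masses removes most of the effect of the curved response. We might allow roughly 3% for a residual response difference.

We should also ask whether the peak is all YR, since a coeluting congener would be counted with it. For the true value to fall below 9.0 µg/mL, however, hidden material would have to make up more than about 8% of the peak. That is unlikely for a purified standard giving a clean, symmetrical peak, and nonvolatile salts elute well away from it.

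Now we can add up the uncertainty. Our 2% repeatability gives about 1.2% on a triplicate mean, or 1.6% for the comparison of two means. Combining that with the response allowance and an assumed 2% standard uncertainty for the certified LR gives roughly 4%, or about 8% at 95% confidence. That puts us at approximately 9.0 to 10.6 µg/mL.

So yes, we can reasonably conclude that the label is right to within 10%. We should report 9.8 µg/mL against certified LR, stating the equal-response assumption and using the certificate's actual uncertainty. These data would not support a much tighter claim.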